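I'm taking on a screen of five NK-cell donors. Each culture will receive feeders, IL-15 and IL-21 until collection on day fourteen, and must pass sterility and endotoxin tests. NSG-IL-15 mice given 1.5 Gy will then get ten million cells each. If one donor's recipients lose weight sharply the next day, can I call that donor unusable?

Contamination would be everyone's first guess, but the release tests cover it. I'm more struck that I'd be judging an inherent property after just one route of preparation. Cells bring their recent circumstances into a test. A Bordetella mutant can seem incapable of growing in broth until it is first passaged on matching agar, though nobody knows why.

My route delivers highly activated cells, which probably explains such early, donor-dependent weight loss. I could be discarding a good donor over a temporary state.

Withdrawing cytokines for the last two to four days can prevent this reaction without evidently harming engraftment or antibody-dependent killing. I'll wash every culture, rest it for 48 hours in RPMI with 10% serum, and follow plasma IFN-γ and daily weights under humane endpoints. If trouble persists, I'll try four days or replace the donor.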